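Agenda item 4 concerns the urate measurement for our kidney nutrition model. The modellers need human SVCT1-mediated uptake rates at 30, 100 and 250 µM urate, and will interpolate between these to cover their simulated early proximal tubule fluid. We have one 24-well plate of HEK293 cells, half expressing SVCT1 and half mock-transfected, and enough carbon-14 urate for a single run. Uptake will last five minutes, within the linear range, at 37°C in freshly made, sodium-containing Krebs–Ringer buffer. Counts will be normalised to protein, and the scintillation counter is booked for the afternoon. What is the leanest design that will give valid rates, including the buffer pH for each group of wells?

Start with the fluid that the urate is meant to be in. Early proximal tubule fluid is freshly filtered plasma, so it begins near pH 7.4 and becomes more acidic further along as bicarbonate is reabsorbed. SVCT1 activity can depend on pH, which makes a second, acidic condition tempting. However, your modellers want the early segment, and splitting the plate would leave only duplicates while answering a question they have not asked.

In buffer at pH 7.4, urate is almost entirely the singly charged anion, and 250 µM should stay dissolved. The sodium that drives SVCT1 is present, and fresh buffer with a short incubation leaves little opportunity for deterioration. Over five minutes, some urate enters through SVCT1, some enters by the cells' own routes, and a little sticks to surfaces. The last two contributions change with concentration, so each concentration needs its own mock wells. Those wells make a separate sodium-free or inhibitor group unnecessary.

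The usual quick, cold washes then remove outside label with little time for efflux. HEK293 cells lack functional uricase, so the carbon-14 retained should still represent urate. Protein normalisation handles differences in cell number, and because five minutes is within the linear range, dividing by time gives a valid rate.

Three concentrations would be weak support for fitting kinetic constants, but the modellers only need to interpolate. Each rate is a difference between two noisy measurements, and you have one run, so the wells are best spent on replication.

Use pH 7.4 for all 24 wells, with four SVCT1 and four mock wells at each of 30, 100 and 250 µM urate. Subtract the matching mock mean and report pmol per minute per mg protein, with its standard error. I am confident this design fits the modellers' request.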